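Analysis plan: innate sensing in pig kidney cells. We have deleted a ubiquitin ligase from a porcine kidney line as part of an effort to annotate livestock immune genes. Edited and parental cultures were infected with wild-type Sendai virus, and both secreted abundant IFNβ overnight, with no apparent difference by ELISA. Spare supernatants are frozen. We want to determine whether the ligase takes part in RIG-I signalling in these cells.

The ELISA cannot yet decide this. Wild-type Sendai can drive a full interferon response in cells lacking a partial contributor, although it readily exposes loss of a core component such as MAVS. Its interferon antagonists may be responsible, but the mechanism is unsettled.

1. Our priority is to change the stimulus. We will run wild-type Sendai beside established C- or V-deficient strains at matched doses and times. We will also use Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which brings no viral proteins. Transfected long poly I:C will test MDA5.

2. We will assay IL-6 with IFNα and IFNβ, beginning with the frozen samples. Any IL-6 deficit will be followed up through IκBα transcripts or NF-κB DNA binding, since that branch can fail while interferon holds up.

3. We will examine IRF7 even if IRF3 dimerises normally. After confirming which pig IFNα subtypes depend on IRF7, we will follow their transcripts and secreted IFNα from early times, because transcript differences can reverse by 24 hours. For phosphorylation, both lines will express equal amounts of IRF7. Stimulation degrades it, so we will divide phospho-IRF7 at each time by total IRF7 at time zero.

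4. We will restore the ligase and test for rescue with a stimulus that exposed a defect. We will also compare how well the lines restrict viral replication.

Rescuable defects with several stimuli will support a contribution, with any remaining interferon suggesting a parallel route. Normal responses throughout will support dispensability in this line, allowing for redundancy. Evidence for the masking is limited to one adaptor in mouse fibroblasts, so step 1 also checks whether it occurs here. Meanwhile, we will report unchanged IFNβ for this virus, dose and time, and leave the ligase's role open.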